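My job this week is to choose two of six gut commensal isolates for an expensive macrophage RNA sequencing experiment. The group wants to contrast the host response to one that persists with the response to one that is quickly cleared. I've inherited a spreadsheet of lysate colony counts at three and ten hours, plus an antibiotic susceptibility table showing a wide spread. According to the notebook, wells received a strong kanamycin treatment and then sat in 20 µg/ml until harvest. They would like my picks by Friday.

Before choosing anything, I need survival measured again with no antibiotic present after the initial kill. Macrophages pinocytose kanamycin, so those seven hours may have ranked the isolates partly by drug sensitivity. If I simply take the top and bottom rows, we could pay to sequence a contrast that doesn't exist.

I'll compare the ranking with the susceptibility table today, but that can only raise suspicion. There is no established factor for correcting the counts.

For the rerun, I'll find the smallest dose that wipes out all six in medium within two hours. After an hour of infection, I'll wash, treat for two hours, wash three more times, and plate baseline lysates. The remaining wells get antibiotic-free medium until hour ten, apart from a comparison set at 20 µg/ml.

I'll plate early, middle, and late supernatants too, since outside growth could masquerade as persistence. Unless those counts are small against the lysates, I'll need better washes, medium changes, or a shorter run.

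My picks will come from final count divided by baseline count in the drug-free wells, even if that means missing Friday.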